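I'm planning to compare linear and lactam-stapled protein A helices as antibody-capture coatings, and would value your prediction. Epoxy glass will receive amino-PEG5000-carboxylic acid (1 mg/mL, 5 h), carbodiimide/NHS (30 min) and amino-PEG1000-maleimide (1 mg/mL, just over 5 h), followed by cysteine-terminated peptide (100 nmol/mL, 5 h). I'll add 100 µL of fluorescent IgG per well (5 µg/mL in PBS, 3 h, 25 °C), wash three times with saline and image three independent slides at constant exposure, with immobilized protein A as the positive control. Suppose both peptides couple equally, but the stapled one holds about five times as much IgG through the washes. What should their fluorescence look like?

If I imagine getting a misleading ratio while protein A glows convincingly, I first suspect background. Protein A shows that the IgG and imaging work, but cannot reveal IgG sticking to the linker or leftover epoxide. Background equal to the linear peptide's specific signal would turn fivefold into threefold. However, PEG suppresses adsorption, the long aqueous incubations consume some of the reactive groups, and 5 µg/mL is a modest concentration. I would expect slight compression unless the linear peptide binds very little, and a cysteine-capped, peptide-free well would measure it.

Next I wonder whether crowded IgG could quench its own fluorescence. That requires dyes on neighbouring antibodies to lie within a few nanometres of each other. With roughly 33 nM IgG, short helices and three washes, such dense packing seems unlikely. Quenching within each antibody is the same on both coatings and cancels.

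I therefore expect the stapled coating to be about five times as bright as the linear one after background subtraction, with a somewhat smaller raw ratio. Equal coupling and retention through the washes are already given, so fluorescence should follow the IgG retained, provided the shared exposure keeps the brightest wells below saturation.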